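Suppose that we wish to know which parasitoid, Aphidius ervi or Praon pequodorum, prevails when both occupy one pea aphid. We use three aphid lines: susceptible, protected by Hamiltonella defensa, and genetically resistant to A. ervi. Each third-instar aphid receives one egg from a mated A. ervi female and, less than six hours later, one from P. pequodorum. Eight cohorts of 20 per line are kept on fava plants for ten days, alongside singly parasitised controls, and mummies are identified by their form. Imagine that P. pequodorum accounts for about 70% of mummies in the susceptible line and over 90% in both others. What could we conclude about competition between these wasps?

The mummy records who survived, so we need to separate losing to a rival from dying for another reason. The main concern is the aphid itself. Both resistant lines kill A. ervi without help, so P. pequodorum could exceed 90% there without winning any contests. If resistance removed about three quarters of the A. ervi that would otherwise succeed, a 70:30 split would already become roughly 90:10. That is quite plausible, and your single-parasitism controls will measure it.

The first sting also does more than deliver an egg. It injects venom that alters the host, and A. ervi always goes first. A lead of under six hours is small against days of development and would not obviously favour Praon, but it limits the conclusion to this sequence.

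Rearing and scoring seem less troublesome. The fava plants are common to all treatments, and Praon's cocoon beneath the aphid is easily distinguished from the swollen Aphidius mummy. Ten days should capture most mummies at usual rearing temperatures. To turn a tie into 70:30, you would have to miss over half the A. ervi, which would show up in the controls.

Provided both wasps succeed similarly alone in susceptible aphids, you can conclude that P. pequodorum is the stronger within-host competitor there, despite arriving second. Its greater share in the other lines most likely reflects defences that selectively remove A. ervi, rather than improved fighting ability. Compare mummies per aphid attacked with the single controls to see whether Praon gains or suffers from its rival's presence.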